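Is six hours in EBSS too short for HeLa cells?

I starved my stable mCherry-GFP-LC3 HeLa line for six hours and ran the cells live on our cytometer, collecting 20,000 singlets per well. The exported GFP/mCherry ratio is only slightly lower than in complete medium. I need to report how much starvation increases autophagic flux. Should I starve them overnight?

Best answer: Look at each colour first. By six hours, mCherry may have dropped nearly as far as GFP, so dividing them erases real flux. Labs see mixed results here, so check your own red intensities.

Repeat with an identically treated line expressing mCherry-GFP without LC3. For each colour, calculate starved/fed intensity in both lines, then divide the LC3 value by the control value to get R. This removes nonspecific fluorescence changes. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. If both are positive beyond replicate noise, that supports increased flux through to degradation.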